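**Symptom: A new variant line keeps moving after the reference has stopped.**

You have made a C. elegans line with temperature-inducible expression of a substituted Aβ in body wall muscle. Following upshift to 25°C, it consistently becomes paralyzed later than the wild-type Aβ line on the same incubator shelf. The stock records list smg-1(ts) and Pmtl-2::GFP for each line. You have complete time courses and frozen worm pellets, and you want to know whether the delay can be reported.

Both lines carry Pmtl-2::GFP, which makes the reference a suitable one. Markers become a concern when one strain carries rol-6(su1006) and the other carries intestinal GFP. Rollers paralyze later even with an identical Aβ construct, so such a pairing can make an ordinary variant seem protective. Neither of your lines is a Roller, and they also share the smg-1 background. You need no new reference strain and no adjustment for the marker.

**Action:** Analyze the time courses in the normal way. Graph the proportion of worms still unparalyzed against hours since upshift, and find where each curve crosses one half. Subtract the wild-type crossing time from the variant crossing time for each run. Report the mean difference and its spread over at least three runs.

As with any new transgenic line, check expression before calling the peptide less toxic. Immunoblot worms collected about 24 hours after upshift, add up monomer and oligomer signal over the entire lane, and normalize to loading. Comparable Aβ levels support attributing the delay to the substitution.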